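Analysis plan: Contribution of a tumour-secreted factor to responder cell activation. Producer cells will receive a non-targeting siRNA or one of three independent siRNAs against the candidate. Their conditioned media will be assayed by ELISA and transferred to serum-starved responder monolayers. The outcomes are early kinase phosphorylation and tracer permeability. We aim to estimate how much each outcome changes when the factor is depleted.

An immediate comparison at full strength could record a real contributor as inactive. Potent medium may remain saturating after knockdown, probably through residual ligand and factors with overlapping actions. The analysis will therefore have two stages.

In the calibration stage, control medium will be tested undiluted and at 1:5, 1:20, 1:50 and 1:100, with further steps until the response declines. For each outcome separately, the working dilution will be one that lies just under the plateau and well above the serum-free baseline. If undiluted medium is already submaximal, it will be used as collected. These choices will be locked before replication.

In the comparison stage, control and knockdown media from independent preparations will be diluted equally in serum-free medium. The primary estimate will be their difference at the working dilution. Specificity will be assessed by agreement among siRNAs, a neutralising antibody, and recombinant add-back to the concentration in diluted control medium.

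Each estimate will be reported with its dilution and any undiluted data. It will not be taken as proof of necessity at full strength or within a tumour.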